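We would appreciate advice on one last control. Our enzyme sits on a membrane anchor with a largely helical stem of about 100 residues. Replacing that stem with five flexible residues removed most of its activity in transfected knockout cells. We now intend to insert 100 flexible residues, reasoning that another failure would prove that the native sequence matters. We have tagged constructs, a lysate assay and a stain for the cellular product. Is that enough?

Both constructs could fail even if the sequence is irrelevant to activity. Five residues may be too few and 100 too many, because a flexible chain has more than double the maximum reach of a helix with the same count.

The most useful addition is a linker of 50–60 residues. Express all three alongside wild type, stain for product, and divide lysate activity by enzyme abundance. Count any cleavage products likely to contain the entire catalytic domain, or you may inflate the result.

Then interpret the top performer. If it matches wild type in both assays, the sequence is unnecessary for activity under your conditions, whatever the extremes do. If it falls short, build linkers on either side of it, since the suggested range rests on limited evidence. Organelle markers will help you spot constructs held in the endoplasmic reticulum.

Keep any conclusion specific to activity. Stability needs its own cycloheximide chase, assembly needs co-immunoprecipitation, and a rescue seen with overexpression should be checked at endogenous levels.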